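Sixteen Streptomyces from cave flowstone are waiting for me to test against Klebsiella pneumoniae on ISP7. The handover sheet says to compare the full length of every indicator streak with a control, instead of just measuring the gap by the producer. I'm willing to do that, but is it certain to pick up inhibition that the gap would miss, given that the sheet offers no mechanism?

Yes, for inhibition that shows on these plates, and that doesn't depend on the mechanism. A reference K. pneumoniae strain on ISP7 grows near some cave Streptomyces while being partly or completely inhibited farther off, and looking there reveals it. That doesn't mean any of my sixteen will behave that way.

I'll swab a 0.5 McFarland suspension onto the test plates and an ISP7 plate with an inactive isolate, compare them end to end, and note the limits of thin or empty stretches. Distant inhibition goes down as activity, even with no gap.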